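A researcher on aging would naturally assume that a highly significant result will recur. Yet a treatment that reliably lengthens life can seem to slow aging in one mouse cohort and merely lower baseline mortality in another. Probably the fitted parameters trade off while husbandry shifts the timing of deaths.

The general difficulty is that an interval calculated within one cohort contains no information about variation between cohorts. Consider a case from vaccine storage.

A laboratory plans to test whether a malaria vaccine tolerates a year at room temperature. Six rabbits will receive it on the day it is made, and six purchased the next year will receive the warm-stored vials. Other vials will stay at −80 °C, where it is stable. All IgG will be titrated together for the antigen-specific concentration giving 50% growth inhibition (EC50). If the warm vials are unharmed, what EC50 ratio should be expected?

Storage and cohort change together here, while the interval reflects only scatter within each group. Like the mouse result, the ratio may be both precise and unrepeatable. It need not be near one: sound vaccine could appear spoiled, or real deterioration could be masked.

Antibody potency per microgram of specific IgG can differ two- to threefold between rabbit cohorts receiving an identical vaccine. That figure rests on little evidence, the cause is unknown, and titrating the samples together does not remove the difference. The laboratory should therefore randomize the second year's rabbits among warm vials, frozen vials and negative controls, and judge stability from those groups. The first year's IgG serves only for diagnosis. If it is titrated when collected and again with the new samples, a change in its EC50 suggests drift or storage damage; otherwise, a gap between it and the frozen-vial group suggests a cohort effect.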